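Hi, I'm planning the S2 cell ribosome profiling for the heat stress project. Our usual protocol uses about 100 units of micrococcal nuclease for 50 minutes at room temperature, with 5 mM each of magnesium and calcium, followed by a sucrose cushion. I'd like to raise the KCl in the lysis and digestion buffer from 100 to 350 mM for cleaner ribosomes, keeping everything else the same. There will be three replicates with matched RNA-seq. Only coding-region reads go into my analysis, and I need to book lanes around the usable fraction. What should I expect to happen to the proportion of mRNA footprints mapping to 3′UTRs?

The usual expectation is that higher salt strips RNA-binding proteins from mRNA, so fewer nonribosomal fragments pass through the cushion and the 3′UTR share falls. That reasoning assumes the nuclease cuts equally well in both buffers, because a read only marks a ribosome if the unprotected RNA around it has been removed.

Here the salt is being raised during digestion itself. Micrococcal nuclease is inhibited by high ionic strength, and neither its amount nor the incubation time is being increased. Calcium at 5 mM supplies the required cofactor but should not be expected to offset that inhibition. Higher salt also stabilizes RNA structure, which further resists cutting. With incomplete digestion, stretches of 3′UTR can remain attached to ribosomes or within large particles, pellet through the cushion, and contribute fragments of footprint size. A cushion does not isolate monosomes, and size selection cannot tell these fragments from true footprints.

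Salt could also dissociate ribosomes, but elongating ones generally tolerate this concentration with magnesium present, so wholesale loss of coding footprints seems unlikely. Heat stress might alter termination, but it would be present with either buffer. Removal of bound proteins is a real opposing effect, although the cushion already excludes many small complexes, leaving limited room for improvement. Replicates would all share any digestion bias, and matched RNA-seq would not diagnose it.

On balance, expect the 3′UTR proportion to rise and the usable coding fraction to fall, although findings on this effect of salt are mixed across laboratories. Confidence in that direction is moderate, and the size cannot be predicted well enough to book lanes. The safer plan is to keep lysis and digestion at 100 mM KCl and book from the existing coding yield. If 350 mM remains attractive, first sequence a split lysate shallowly under both conditions and budget from the measured coding fraction.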